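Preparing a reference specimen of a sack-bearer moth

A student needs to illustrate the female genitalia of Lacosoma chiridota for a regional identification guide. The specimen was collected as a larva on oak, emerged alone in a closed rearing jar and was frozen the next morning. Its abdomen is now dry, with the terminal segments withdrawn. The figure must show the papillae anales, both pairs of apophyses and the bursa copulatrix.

The order of work depends on the specimen's history. Female mimallonids that have encountered males may hold loose setae, apparently received during mating, in pouches beside the papillae anales. Since extension can force these out, such females are photographed with the segments retracted before being cleaned. This moth emerged alone and stayed in a closed jar until frozen. She has no male setae to lose, and the ordinary sequence of cleaning, extending and photographing is appropriate.

1. Photograph the whole moth and its labels, and assign a preparation number.
2. Detach the abdomen. Wearing gloves and eye protection, warm it gently in 10% potassium hydroxide, checking often, until the soft tissues have broken down.
3. Rinse it in water and transfer it to a clean dish of dilute ethanol.
4. Brush off the scales and flush out the digested tissue.
5. While the cuticle is pliable, extend the terminal segments with light rearward strokes of a brush.
6. Separate the genitalia by opening the membrane between the seventh and eighth segments, taking care around the ostium. Ease out the bursa without tearing its duct, and preserve any membranous sacs attached to the apophyses, since these belong to her own anatomy.
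7. Finish cleaning, stain lightly with chlorazol black and rinse away the excess.
8. Submerge the preparation and take focus-stacked ventral and dorsal photographs with a scale bar. Keep the apophyses level so that they are not foreshortened.
9. Store the genitalia and abdominal skin in glycerol in a labeled microvial associated with the pinned moth.

The caption should state that the specimen was reared and unmated, because the bursa may be more distended in a mated female. Photographs of the finished preparation supply everything the guide requires.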